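Neuroscientists would naturally assume that a tracer enters only neurons in which they have switched on its receptor. However, traces of receptor in nearby cells, apparently below detection by staining, also admit it, and those cells get counted as connected partners.

Cell biologists can be caught out too. Fibroblasts whose damage regulator p53 is held down by a viral protein still activate its target genes under severe stress, probably because enough escapes. Nominally inactive components can do considerable work.

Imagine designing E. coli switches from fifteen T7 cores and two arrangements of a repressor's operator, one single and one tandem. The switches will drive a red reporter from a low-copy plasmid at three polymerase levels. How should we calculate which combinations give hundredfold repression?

Such a ratio depends on a nearly silent state, where a tiny remainder matters greatly. The repressed promoter resembles the supposedly absent receptor, and strong polymerase drive resembles the stress. Ignoring what escapes would pass switches that miss the specification.

One background subtraction won't serve all designs. T7 promoters have a leak, resistant to extra repressor, that scales with drive x, the polymerase level divided by the core's activation constant.

Use a competitive-binding model with a fitted activation exponent, about 1.3 for T7, and add δx outside the binding fraction. Titrate repressor to a plateau separately for each operator arrangement, since each has its own binding parameters and δ, calculated as (floor − polymerase-free background)/x. Measure each core's constant without repressor at subsaturating polymerase. Then reuse each arrangement's parameters across cores and polymerase levels, checking one distant combination.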